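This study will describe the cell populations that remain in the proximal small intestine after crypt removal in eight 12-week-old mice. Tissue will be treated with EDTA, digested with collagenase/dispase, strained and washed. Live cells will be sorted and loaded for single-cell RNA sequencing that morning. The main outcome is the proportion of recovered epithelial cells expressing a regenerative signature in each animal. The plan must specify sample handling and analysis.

These data arise when cells freed by the enzymes pass through the sorter and have their RNA captured. Representation therefore depends on release, survival, gating and capture.

The same digest poses a further problem when it must produce spheroids. Embedding it directly in Matrigel reportedly succeeds in roughly one of three mice. Reliable growth comes from giving the cells an hour in liquid medium on set gel at 37°C, removing the liquid and unattached material, and then adding a gel cover. Here, however, the cells are sequenced on the day of isolation. No measurement depends on their founding a culture, so that procedure has no role and no spare animals are needed for failed cultures.

We will keep digestion times and sorting gates constant, record viability, and exclude doublets and poor-quality cells. The signature and its threshold will be fixed beforehand, and proportions will be calculated with the mouse as the unit of replication. All eight digests will go directly from washing to sorting and sequencing.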